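A hasty reader would take two blank binding maps as proof that a regulatory protein avoids a stretch of DNA. But if both rely on crosslinking and antibody capture, both can overlook real sites near transcription starts, possibly because other proteins crowd them.

My other reading concerns mouse tissue that makes a long repeat protein yet stains blank for both its tag and its repeat. Its shape possibly conceals both targets. I take from these cases that a single obstacle can manufacture a consensus.

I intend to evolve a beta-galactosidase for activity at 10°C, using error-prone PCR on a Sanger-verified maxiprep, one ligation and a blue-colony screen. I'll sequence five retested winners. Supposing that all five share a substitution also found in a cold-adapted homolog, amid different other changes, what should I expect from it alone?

Those five would be no more independent than the maps or stains, with one library standing where the common detection step stood. Its biases pass to them all, inflating my confidence. A neutral change in 90% of starting clones appears in all five winners about 59% of the time.

So the substitution might do nothing, homolog or not. A minor variant in the maxiprep can dominate the library before screening, perhaps through a bottleneck, and the template trace can't tell me whether it has. I'll sequence four unselected clones, picked without regard to colour. If they share the change, I'll class it as probable background, favour the other mutations, and assay each, along with the shared one, singly in a verified parent clone.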